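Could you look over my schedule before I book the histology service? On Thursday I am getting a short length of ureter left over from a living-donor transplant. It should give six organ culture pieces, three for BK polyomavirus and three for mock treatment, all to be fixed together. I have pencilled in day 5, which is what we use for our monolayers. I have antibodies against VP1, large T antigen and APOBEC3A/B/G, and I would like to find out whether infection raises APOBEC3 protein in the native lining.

Move the booking to about day 21 and keep all six pieces for that date. Native urothelium is quiescent and follows a much slower course than dividing cultures. APOBEC3 becomes visible when infection turns cytopathic and the lining starts expelling infected cells. Day 5 is very likely to give you a misleading negative, and even day 14 can show extensive viral staining with hardly any APOBEC3. You will still have plenty of infected cells after three weeks, and the places where they are being shed are the places you need to see.

While the cultures run, obtain an APOBEC3A-specific antibody and a positive staining control. Your current antibody cannot separate the family members. Cells that stain with it but not with the specific one may contain APOBEC3B, though that remains an inference.

Once you have sections, look at morphology first. You are hoping for inclusion-bearing and dissolving nuclei, with VP1-positive cells lifting from the surface while the epithelium beside them holds together.

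Next, double-label for APOBEC3 and one of your viral markers at several depths through each piece, as the response is patchy. Keep separate counts for virus-positive cells, the virus-negative cells around them and cells far from any focus, and set each against the mocks. Counting only virus-positive cells would miss most of the response. Describe the neighbours as antigen-negative, since staining cannot exclude infection.

Finally, use this donor to schedule the next. Three weeks is a workable starting point with little evidence behind it, and your donor, strain or dose may behave differently. Viral antigen without extrusion or APOBEC3 calls for a later harvest if the mocks are holding up. A largely ruined lining calls for an earlier one. With a longer ureter, add day 14 for comparison. Report a lack of induction only if you have late-stage foci and your positive control has stained.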